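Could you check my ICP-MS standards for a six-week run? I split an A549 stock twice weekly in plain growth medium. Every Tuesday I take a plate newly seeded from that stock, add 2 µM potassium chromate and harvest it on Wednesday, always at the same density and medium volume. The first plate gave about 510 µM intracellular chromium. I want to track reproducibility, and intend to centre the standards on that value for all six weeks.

A first-day value can mislead when cells stay in chromate through repeated passages, because their burden may settle at roughly a third of it. Your stock grows in plain medium, however, so every plate receives a first, 24 h exposure. Your existing measurement is the right guide.

Go ahead as planned. Multiply 510 µM by cell number and mean cell volume, then divide by the final digest volume, using the same volume units. Place standards on both sides of that concentration, and include an untreated plate each week for background.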